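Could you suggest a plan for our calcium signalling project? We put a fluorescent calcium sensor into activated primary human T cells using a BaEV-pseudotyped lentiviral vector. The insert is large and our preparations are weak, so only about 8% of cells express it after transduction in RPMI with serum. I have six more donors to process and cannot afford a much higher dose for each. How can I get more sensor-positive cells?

The fraction of cells that a vector transduces depends on the viscosity of the surrounding liquid as well as on the dose. Your medium is about 0.8 cP, whereas the best value for NK cells is near 3 cP, where BaEV transduction improves some fivefold or more. Simply adding vector pays back poorly. Support for thickening in T cells is still preliminary, so try one donor first.

1. Stay with BaEV and titre it on your own T cells. Thickening seems to help only when cells display the envelope's receptor, as activated T cells do.
2. Dissolve methylcellulose of about 56 kDa at 3% in basal RPMI, and make dilutions spanning 0.1–0.8%.
3. Measure their capillary flow times at 37°C and convert with cP ≈ 0.69 × dilution time / water time. Interpolate on a log viscosity scale to find concentrations for 2, 3 and 5 cP. Polymer grades differ, so a borrowed percentage is unreliable.
4. For each 200 µL well, use 200 × desired percentage / 3 microlitres of stock. Fit 100,000 cells, vector, medium and IL-2, at 100 U/mL final, into the remaining volume. Getting this final viscosity right matters most, because both thinner and thicker mixtures can underperform.
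5. Put unthickened wells on the same 96-well plate, and repeat each condition with less vector so that saturation cannot mask a difference. Skip Vectofusin-1 and similar additives, which are unlikely to improve matters further.
6. Leave the plate for 24 hours, wash the cells in warm medium and culture normally.
7. Wait until about day nine, because carried-over sensor protein can mimic early expression. Measure survival, the positive fraction and total live positive cells, and check that calcium responses remain normal.

Use the condition yielding the most functional cells per microlitre of vector for your other donors. Should all conditions look alike, remeasure the viscosity and check receptor expression.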